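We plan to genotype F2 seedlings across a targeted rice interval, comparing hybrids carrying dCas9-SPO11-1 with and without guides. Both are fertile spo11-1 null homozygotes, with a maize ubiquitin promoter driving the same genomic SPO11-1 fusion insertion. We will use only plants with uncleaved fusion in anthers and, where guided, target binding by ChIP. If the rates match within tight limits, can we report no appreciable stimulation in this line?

Most people would first suspect that the guides missed, but your binding requirement covers that.

A negative result from an engineered gene also depends on that gene working. Stripping out introns can silently disable one, perhaps through lost splice forms or poor expression. Rice SPO11-1 cDNA fusions can thus fail to rescue sterility, and because results across labs are mixed, each construct should be checked in a null. Yours retains its introns, and your plants' fertility is that very check. Nor are you typing single pollen nuclei, which would call for a mixed-parent background sample.

So yes, take the result at face value. Count two meioses per F2 plant, give the ratio with its confidence interval, and report that this functional fusion produced no detectable stimulation in this line at this locus.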